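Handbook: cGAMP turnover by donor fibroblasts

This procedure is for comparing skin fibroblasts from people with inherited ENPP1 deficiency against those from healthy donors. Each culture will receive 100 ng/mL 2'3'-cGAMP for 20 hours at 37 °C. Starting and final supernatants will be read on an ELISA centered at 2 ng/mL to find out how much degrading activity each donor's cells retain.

Use serum that preserves cGAMP, and leave out protective inhibitors, which would mask residual activity.

1. Try 10% Gibco 12676029 charcoal-stripped FBS before resorting to starvation. This dose persists overnight in it on ENPP1-negative MC38 cells, though fibroblasts need checking.
2. Incubate cGAMP without cells or inhibitor, with and without serum, since lots may differ. Proceed if neither loses more than the replicate spread.
3. Start cell-free and deficient samples at 1:50, since almost everything may remain. Because active ENPP1 consumes cGAMP, also run every donor less diluted.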